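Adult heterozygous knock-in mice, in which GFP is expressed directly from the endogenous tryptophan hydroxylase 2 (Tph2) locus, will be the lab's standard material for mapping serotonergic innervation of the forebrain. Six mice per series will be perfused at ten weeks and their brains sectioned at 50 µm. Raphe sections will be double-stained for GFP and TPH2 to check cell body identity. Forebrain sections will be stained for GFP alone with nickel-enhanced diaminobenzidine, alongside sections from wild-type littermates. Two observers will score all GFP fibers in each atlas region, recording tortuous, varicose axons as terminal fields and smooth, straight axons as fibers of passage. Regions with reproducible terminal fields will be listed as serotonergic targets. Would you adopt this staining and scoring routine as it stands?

This routine depends on GFP marking serotonergic neurons, the stain revealing their axons specifically, and the scoring supporting the word "target." Raphe double staining checks cell identity, wild-type littermates reveal antibody and peroxidase background, and six mice with two observers allow reproducibility to be judged.

The largest inference is that forebrain fibers stained for GFP alone share the identity checked in the raphe. With a Cre-based lineage reporter, transient developmental expression could permanently label unrelated neurons. Here GFP comes directly from the Tph2 locus, so labeling at ten weeks reflects current or recent expression of the enzyme that neurons use to make serotonin. Neurons that merely take up serotonin would not be labeled, and there is no random insertion site to drive ectopic expression. A second forebrain stain would therefore add little.

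The insertion may disable one Tph2 copy, but the other remains, and a partial reduction in synthetic capacity is unlikely to redraw a regional list of targets. GFP spreads through the cytoplasm independently of serotonin content, and nickel-enhanced staining is well suited to detecting fine axons in 50 µm sections.

That leaves the convention of calling varicose axons terminal fields. Varicosities do not prove synapses, but serotonin is often released without conventional synapses, so a target region need not contain them. Scoring smooth, straight axons separately guards against listing a tract simply because axons cross it. Individual segments will be ambiguous, but listing requires a reproducible field, and the routine makes no claim about release rates or the absence of signaling elsewhere.

None of these concerns undermines the intended anatomical map, and I would adopt the staining and scoring routine as it stands.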